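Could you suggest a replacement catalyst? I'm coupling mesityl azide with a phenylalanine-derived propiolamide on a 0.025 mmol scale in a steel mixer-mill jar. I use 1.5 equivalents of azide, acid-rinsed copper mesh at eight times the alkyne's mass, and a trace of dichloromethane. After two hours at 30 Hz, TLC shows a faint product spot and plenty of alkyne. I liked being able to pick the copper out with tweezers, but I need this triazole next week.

Keep the mesh for now, add 1.0 equivalent of sodium ascorbate (5 mg), and allow 6–8 h. A reductant sounds pointless beside copper metal, but a hindered pair that barely reacts in a brief run without it can reach a good yield with both changes.

First confirm that your azide tolerates heat and impact and contains no sodium azide, which forms explosives with copper or dichloromethane. Then set up matched jars with and without ascorbate, keeping your other amounts. Use 0.23 µL of dichloromethane per milligram of total solids, mesh included.

Run both at 30 Hz and quantify by NMR with an internal standard after 3, 6 and 8 h. Keep going if conversion is still climbing. Look at the copper too, since an etched surface suggests activation and mere breakage does not. To isolate the triazole, take it up in dichloromethane, wash with 1 M HCl, water and brine, and run a column.

Support for this comes from very few substrates, so let your own control decide whether you need another catalyst.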